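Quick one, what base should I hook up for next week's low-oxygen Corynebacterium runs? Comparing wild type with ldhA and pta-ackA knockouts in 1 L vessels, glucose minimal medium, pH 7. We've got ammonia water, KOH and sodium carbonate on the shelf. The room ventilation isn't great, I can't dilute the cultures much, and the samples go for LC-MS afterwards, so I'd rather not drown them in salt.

Hook up the ammonia water, diluted to about 10% (roughly 5.5 M). It is strong enough to keep the added volume small, and ammonium is much kinder to LC-MS than potassium or sodium, which form adducts and deposits in the source.

The ventilation problem is mostly about handling the stock, since less than 1% of the ammonium in a culture at pH 7 and 30 °C is free ammonia. Dilute it with sterile water in a fume hood, without autoclaving, and bring in only 150 to 200 mL per vessel. Use capped bottles in a spill tray, with ammonia-compatible tubing and the vent led to extraction or through a dilute acid trap with an empty catch bottle before it. Silicone lets ammonia through, so avoid long runs of it.

Neutralising 300 mM of acid equivalents takes about 55 mL per litre. Expect the wild type to need the most because of lactate, and log each vessel's base use so you can correct for dilution. Set pH 7.0 with a deadband of about 0.05 and dose slowly, as gentle stirring makes overshoot easy. Use the same base for all three strains, and measure alanine too, because plentiful ammonium can favour it, especially in the ldhA mutant.

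That mutant can grow poorly without urea, possibly because it draws less ammonia or needs the carbon dioxide urea releases. Give all three strains 5 g/L filter-sterilised urea, with acid ready for an early pH rise, and run urea-free controls if you have spare vessels.

If you have no hood for filling or cannot contain the vapour, use 4 to 5 M KOH. It is also better if you need a fixed nitrogen supply, but you will have to dilute the samples more or clean them up by cation exchange, which also removes amino acids. Skip the carbonate, as it adds sodium, needs more volume and supplies carbon dioxide in step with base demand, shifting products towards succinate unequally between strains.

For the LC-MS, leave MOPS out of the vessels and cut ammonium sulfate to 5 to 10 g/L, since those may cause more suppression than the base, but check that ammonium does not run out in the ldhA mutant. Dilute supernatants as far as sensitivity allows and use labelled internal standards.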